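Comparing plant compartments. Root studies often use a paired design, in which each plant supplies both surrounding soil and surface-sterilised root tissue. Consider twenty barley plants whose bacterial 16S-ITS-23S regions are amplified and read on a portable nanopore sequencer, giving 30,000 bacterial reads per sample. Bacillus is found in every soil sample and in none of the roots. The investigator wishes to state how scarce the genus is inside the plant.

Reporting "below 0.01% in roots" would mistake a limit on reads for a limit on bacteria. The familiar 3/N bound must be divided by the organism's relative recovery, which may be almost nil. Long-amplicon profiles can omit a genus present at 10% or more. Pairing offers no protection, because roots may harbour different strains from those detected in soil.

The remedy is to re-examine the root DNA with different primers, for example by short-read 16S sequencing, alongside known positives and extraction blanks. Detection clearly above the blanks identifies a false negative. Otherwise, that assay's validated detection limit, as a share of bacterial 16S copies, supplies the ceiling. Also search the unfiltered long reads, unassigned sequences and related genera, although no search can recover what failed to amplify.

Without confirmation, state the non-detection and depth, give no percentage, and explain that scarcity is unproven.

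Findings differ among laboratories, and not every platform or kit need be affected. Test yours from extraction onward with a mock of root isolates, which validates those isolates only.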